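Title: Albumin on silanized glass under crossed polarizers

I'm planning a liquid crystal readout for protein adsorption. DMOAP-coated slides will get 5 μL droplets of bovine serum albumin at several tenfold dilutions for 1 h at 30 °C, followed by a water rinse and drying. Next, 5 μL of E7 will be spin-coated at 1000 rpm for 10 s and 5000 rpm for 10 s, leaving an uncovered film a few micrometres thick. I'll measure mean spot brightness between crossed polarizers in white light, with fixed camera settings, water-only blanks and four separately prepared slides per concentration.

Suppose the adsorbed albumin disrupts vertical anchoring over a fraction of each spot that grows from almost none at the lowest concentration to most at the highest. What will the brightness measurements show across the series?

The signal depends on how the film aligns at its two surfaces. Both DMOAP and air hold E7 roughly vertical, so undisturbed regions appear dark. Where albumin disrupts the lower anchoring, the molecules bend from tilted or planar at the glass to vertical at the air, making that region birefringent.

One concern is that the free surface could keep the whole film vertical. This happens below a thickness set by the elastic constant divided by the anchoring strength. Rough values of 10 pN and 0.01 to 0.1 mJ/m² give 0.1 to 1 μm, so a film of a few micrometres should support the bend. It relaxes in well under a second, and room temperature is far below the clearing point of about 60 °C.

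Another is that brightness oscillates with retardation. E7 has a birefringence near 0.22, roughly halved by the bent alignment, so a 3 μm film gives about 300 nm of retardation, close to maximum visible transmission. Thickness variations will change the colour, but white light prevents complete extinction. Random in-plane orientations cost about half the intensity without creating a trend. Since concentration mainly changes the disrupted area, mean brightness should follow that area.

Protein supply affects where the response falls. A spot of roughly 0.1 cm² holds about 20 ng as a monolayer, equivalent to 4 μg/mL in the droplet. Dilute droplets will be supply-limited and concentrated ones will saturate the surface, but the stated range of disruption already includes these effects.

Mean brightness should therefore rise with concentration, from near the water blank, through scattered bright domains, to a mostly bright, possibly coloured spot. The increase above background should be roughly proportional to the disrupted fraction, rather than to concentration itself, and will level off only as that fraction nears its limit. Exposure should be set so that the brightest spots do not clip.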